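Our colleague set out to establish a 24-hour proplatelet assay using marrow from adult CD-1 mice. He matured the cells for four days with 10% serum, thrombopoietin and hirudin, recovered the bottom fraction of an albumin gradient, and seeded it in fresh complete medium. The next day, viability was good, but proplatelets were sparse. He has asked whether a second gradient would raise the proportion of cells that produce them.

A second gradient would add handling while leaving the likelier limitation in place. His maturation conditions were sound, but he then gave mature cells fresh serum. Proplatelets arise almost solely during G1, and depriving the cells of serum increases their formation, apparently by stopping the cycle at that point.

He should repeat the culture unchanged through enrichment, since the earlier cycles build ploidy. He should then wash the fraction gently in serum-free DMEM and seed it without delay in the same medium, prewarmed. Hirudin becomes optional at that point, despite its usual importance for marrow cells in serum. Hourly images over 24 hours will give him the percentage of all megakaryocytes that bear proplatelets.

The effect has not been consistent across laboratories, so he should run his original condition alongside for at least three independent harvests, with thrombopoietin held steady. He can adopt the change if absolute numbers of cells with beaded, tubulin-rich extensions rise and survival holds up. Later tests of stimulants should retain a serum condition, because starvation could conceal their effects.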